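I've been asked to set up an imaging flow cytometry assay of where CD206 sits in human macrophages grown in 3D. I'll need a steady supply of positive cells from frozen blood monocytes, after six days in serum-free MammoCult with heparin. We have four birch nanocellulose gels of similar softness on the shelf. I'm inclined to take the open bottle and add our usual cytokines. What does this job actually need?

CD206 in these cultures depends on the gel itself, whichever instrument reads it. Phosphorylated nanocellulose makes most monocytes positive without added cytokines, whereas unmodified gel adds nothing over plastic, and carboxylated and sulfated gels look weaker than phosphorylated. So I must read the labels.

I'll try the phosphorylated one alone, beside plastic with and without M-CSF plus IL-4, comparing within about three donors. If I recover enough live cells, with CD206 clearly above untreated plastic and near the cytokine wells, I'll image those and call them M2-like. Failing that, I'll use cytokines.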